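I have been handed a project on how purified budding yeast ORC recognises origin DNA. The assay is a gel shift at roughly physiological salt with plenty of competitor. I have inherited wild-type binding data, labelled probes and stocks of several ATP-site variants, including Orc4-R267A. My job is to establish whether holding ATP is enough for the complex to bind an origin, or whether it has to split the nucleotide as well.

I need a way to stop hydrolysis that does not itself damage binding. R267A is tempting because it footprints normally in mild buffer. However, at 150 mM KCl and 0.3 mg/ml competitor, its gel shift stays weak, while ATP raises wild-type binding around sevenfold. I would end up crediting that gap to hydrolysis.

My main comparison will therefore be wild type with ATPγS against wild type with ATP, and I expect similar binding. Long incubations will need a turnover check because the analogue is slowly cleaved.

Any mutant must first run beside wild type with each nucleotide and with none, using apyrase before ORC addition for the latter. I also need an Orc1 Walker A control and a probe with its ORC site disrupted.

From the single-ORC band I will take shifted/(shifted + free), relative to that gel's wild-type ATP lane. Equal subsaturating binding with and without ATP means stimulation is gone. Wherever the mutant fails and wild type with ATPγS succeeds, I will not call that a hydrolysis requirement.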